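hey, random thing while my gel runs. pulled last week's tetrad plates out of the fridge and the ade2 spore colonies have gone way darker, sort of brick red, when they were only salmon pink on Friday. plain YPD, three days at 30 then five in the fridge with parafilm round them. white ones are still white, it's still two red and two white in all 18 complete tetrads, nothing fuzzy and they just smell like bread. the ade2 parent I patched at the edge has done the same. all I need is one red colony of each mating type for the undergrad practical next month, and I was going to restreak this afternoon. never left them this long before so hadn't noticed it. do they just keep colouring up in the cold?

Yes, that's normal. ade2 cells build up red pigment as the adenine in YPD runs low, and the colour keeps deepening in the fridge.

Go ahead and restreak this afternoon. If you haven't scored mating types yet, take six to eight reds and check them against testers. The new streaks will start out paler, so give the practical plates a few days in the fridge for a good strong red.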